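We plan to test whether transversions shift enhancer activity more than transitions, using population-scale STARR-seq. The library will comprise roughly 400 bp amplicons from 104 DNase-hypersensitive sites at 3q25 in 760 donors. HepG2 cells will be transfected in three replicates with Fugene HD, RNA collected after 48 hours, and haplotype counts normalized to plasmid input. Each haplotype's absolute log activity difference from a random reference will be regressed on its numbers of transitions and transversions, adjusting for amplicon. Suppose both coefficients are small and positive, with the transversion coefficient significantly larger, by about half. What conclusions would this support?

The polymerases deserve attention first, because they introduce substitutions as well as copying them, often favouring transitions. An error made before cloning becomes a real plasmid variant whose activity is legitimately measured. Errors during reverse transcription or sequencing preparation can instead create false haplotypes with unreliable ratios. To explain a 50% excess, these would have to form an appreciable share of the analysed haplotypes and differ by substitution class. That is unlikely after ordinary filtering for recurrent, well-covered sequences. Because absolute differences turn counting noise into positive values, checking that the contrast persists at high input counts is useful.

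Fugene and bacterially grown plasmid can also stress cells and stimulate innate immune signalling, while the plasmid lacks native chromatin and CpG methylation. However, all haplotypes share the same transfected culture, and comparisons are made within amplicons. These conditions may change which enhancers are active, but they offer little reason for a spurious preference for transversions across 104 sites.

The reporter itself has a second effect, since the insert is transcribed and a substitution can alter RNA stability or recovery. Plasmid normalization does not remove this. Such effects would have to be widespread and consistently larger for transversions to account for the result. Some contribution is plausible, but altered transcription factor binding is the likelier main source in accessible regulatory DNA, where swapping a purine for a pyrimidine changes base contacts and local shape more substantially.

The result would support the conclusion that, among these naturally occurring variants, transversions shift reporter activity in HepG2 cells more on average than transitions do, by roughly half as much again per substitution. Both effects are small, and the absolute measure says nothing about whether activity rises or falls. The finding would not predict individual variants, prove the binding mechanism or establish the same ratio in native chromatin, other loci or other cell types.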